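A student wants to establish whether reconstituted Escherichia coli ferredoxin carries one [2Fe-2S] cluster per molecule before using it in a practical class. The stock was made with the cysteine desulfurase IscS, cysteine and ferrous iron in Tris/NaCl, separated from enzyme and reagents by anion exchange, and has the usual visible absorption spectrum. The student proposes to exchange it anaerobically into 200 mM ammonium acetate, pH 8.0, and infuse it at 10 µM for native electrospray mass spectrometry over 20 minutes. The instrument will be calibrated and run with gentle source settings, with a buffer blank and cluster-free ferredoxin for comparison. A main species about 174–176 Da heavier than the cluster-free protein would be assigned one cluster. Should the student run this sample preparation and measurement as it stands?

The expected mass difference comes first. Two iron and two sulfur atoms add about 175.8 Da, and allowing for the charge of an oxidised cluster, which displaces two protons, gives about 173.8 Da. On a protein of roughly 12 kDa carrying six charges, this is a shift of about 29 m/z units, which is easily resolved. Disulfides in the cluster-free comparison could move the difference by a few daltons, but could not confuse zero, one and two clusters.

The next question is whether the cluster survives. Ammonium acetate buffers poorly near neutrality, and electrospray oxidation can generate acid in the emitter. At pH 8.0, however, about 5% of the ammonium is present as ammonia, giving roughly 10 mM base. An illustrative nanospray current of 50 nA for 20 minutes produces at most about 0.6 nmol of protons, or around 0.1 mM in 5 µL, so the reserve is ample. Acidification in the final droplets is too brief for much cluster loss to be expected. This ferredoxin also holds its cluster through four cysteines and is relatively tolerant of air, so anaerobic exchange, a short infusion and gentle source settings suit it.

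Something else might imitate the added mass. Eight sodium adducts contribute about 176 Da, which is relevant for an acidic protein prepared in NaCl. However, buffer exchange removes most of the sodium, and any remainder would form a ladder with 22 Da spacing rather than a single dominant peak at the eighth step. Sulfur left by IscS chemistry would similarly appear in 32 Da steps, with five or six atoms giving 160 or 192 Da. Anion exchange has removed the enzyme and free reagents, and the visible spectrum independently supports an assembled cluster rather than loosely attached iron and sulfur.

Finally, forms with and without the cluster may ionise differently, so peak heights would give only approximate occupancy. The proposed assignment concerns the number of clusters on the main species, and that depends on its mass.

The student should therefore run the preparation and measurement as they stand. A main species about 174–176 Da above the cluster-free protein would support one [2Fe-2S] cluster per molecule of that species.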